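When is a control already treated? I've been reading about snail neurons that respond to added nitric oxide in isolation but hardly at all inside their ganglion. Neighbouring cells make the messenger, probably in saturating amounts, and blocking production uncovers the response.

Then there's AlphaFold 3, which can fold a lone receptor's tail into the pocket meant for a signalling partner, probably favouring an open shape. The mechanisms are unrelated, but each system can provide what the investigator thought was missing.

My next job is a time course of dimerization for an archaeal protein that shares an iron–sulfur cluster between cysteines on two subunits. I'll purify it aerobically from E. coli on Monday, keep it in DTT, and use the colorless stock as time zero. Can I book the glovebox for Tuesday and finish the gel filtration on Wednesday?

My time zero is another control defined by what I haven't added. E. coli could be my ganglion, supplying zinc or a similar invisible metal, and that metal could sit in the cluster site as the tail sits in the pocket. I'd get a flat time course and decide that the cluster contributes nothing to pairing. I don't know that this protein does it, but I can't equate purified size with apo size.

So the time course waits. First I'll make the bridging-cysteine-to-alanine mutant and check its folding. One night goes to stripping at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, followed by sizing both proteins, treated and untreated. After chelator removal, a second night goes to anaerobic cluster loading. If stripping and mutation yield monomer, and loading restores wild-type dimer, stripped monomer becomes time zero.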